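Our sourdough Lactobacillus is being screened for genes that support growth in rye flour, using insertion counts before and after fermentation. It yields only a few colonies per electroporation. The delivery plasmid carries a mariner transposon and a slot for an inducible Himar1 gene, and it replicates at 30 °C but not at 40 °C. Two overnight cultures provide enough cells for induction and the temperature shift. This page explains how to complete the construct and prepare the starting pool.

1. **Try C9 (Q131R plus E137K) first.** The best enzyme is the most active one the host can maintain throughout production. Brief expansion on a temperature-sensitive plasmid can give large C9 libraries in other bacteria. Adding a riboswitch or weakening the enzyme by default could cost insertions.
2. **Rehearse both overnight cultures under selection at 30 °C beside empty vector.** Going straight from colonies to production is risky, because losses from leaky transposition can multiply each generation. Tolerance varies between hosts for unknown reasons, and passing this check does not establish long-term stability.
3. **If C9 transformants fail or dwindle, use E137K alone with promoter and riboswitch control.** Extra cells can make up for lower activity. Repeat the rehearsal, and test the inducers apart and together. If decline continues while transposon-only and transposase-only strains thrive, use Q131R alone or wild type.
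4. **Expand, induce, shift and sequence, including an uninduced sample.** Count unique chromosomal junctions, since residual plasmid inflates read totals.
5. **Pool independent inductions until sites plateau at adequate depth.** One culture may be dominated by early clones.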